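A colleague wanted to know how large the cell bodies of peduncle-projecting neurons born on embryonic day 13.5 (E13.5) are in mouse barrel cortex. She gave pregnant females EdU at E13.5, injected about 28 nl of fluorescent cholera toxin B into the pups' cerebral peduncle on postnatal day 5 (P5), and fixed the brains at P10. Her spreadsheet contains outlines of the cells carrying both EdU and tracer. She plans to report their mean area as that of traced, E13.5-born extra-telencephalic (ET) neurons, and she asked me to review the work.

Her approach is sound, and she can go ahead.

Small subcortical injections cause trouble when the cells they leave unlabeled are called intra-telencephalic (IT). Such injections mainly reach neurons born at E13.5 and miss almost all those born at E12.5, which also lack callosal labeling. Counting those early cells as IT can make IT production seem to precede ET production. A question about birth order or class proportions therefore needs a positive IT label, obtained by saturating the corpus callosum with tracer at P5, before transient axons are pruned.

Every cell in her spreadsheet, however, contains tracer from the peduncle. Each has direct evidence of an axon outside the telencephalon, and she assigns no identity to unlabeled cells. A callosal injection would add nothing to this measurement.

She should finish in the ordinary way.

1. Confirm that the EdU dose was dated with the plug morning as E0.5.
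2. Inspect each injection site, and exclude brains in which the deposit missed the peduncle or spread into the telencephalon.
3. Sample matched levels of barrel cortex on the injected side, using a consistent rule to choose fields.
4. Check through each image stack that the EdU-positive nucleus and the tracer belong to the same cell.
5. Outline each complete cell body in the plane where it is largest, omitting cells cut by the section surface.
6. Divide the summed areas by the number of measured cells in each pup. Summarize those means across animals, allowing for shared litters.

Her proposed description already has the right scope. The result is the cell body area at P10 of E13.5-born neurons traced from the peduncle, and she can report it as planned.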